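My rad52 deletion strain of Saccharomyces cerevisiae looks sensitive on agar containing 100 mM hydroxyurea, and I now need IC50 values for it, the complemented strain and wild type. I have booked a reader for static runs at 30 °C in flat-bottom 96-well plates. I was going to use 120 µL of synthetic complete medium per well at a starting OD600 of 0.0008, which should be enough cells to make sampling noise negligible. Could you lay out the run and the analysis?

Choosing an inoculum by its sampling noise is common, but it assumes that the reader sees a representative share of the cells. At your density, yeast settle far apart and build individual microcolonies. Their placement relative to the beam makes identical wells disagree. Light passing between them should also lower the reading, by an amount that is not well established. Your priority is a continuous lawn.

1. Pilot final OD600 values of 0.0025, 0.005, 0.01 and 0.02, based on spectrophotometer readings of log-phase cells. Use at least four 200 µL wells each, since 120 µL encourages mounds. Take the lowest density with an even lawn and overlapping curves. About 0.01 is likely, but that guidance comes from one laboratory.
2. Prepare ten twofold hydroxyurea dilutions in medium, starting at 400 mM to give a top final concentration of 200 mM. Include drug-free controls for every strain and medium blanks.
3. Combine 100 µL of each solution with 100 µL of cells at twice the chosen density. Pipette gently three to six times.
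4. Read every 15–30 minutes with shaking disabled, because simple agitation can clump cells.
5. After about a day, inspect all wells that grew, including treated ones. Correct discrete colonies with more cells, mounds with more volume or fewer reads, and hollow centers with gentler, more thorough mixing. Do this before suspecting evaporation or dispensing.
6. Take all ODs from the time when untreated wild type leaves exponential growth, usually 16–20 hours. Subtract blanks and normalize each strain to its own untreated wells.
7. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with y as normalized OD, x as log10 concentration and H as the slope.

Avoid fitting growth rates, since your most inhibited wells will provide none. A one-day assay may also miss slight resistance.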